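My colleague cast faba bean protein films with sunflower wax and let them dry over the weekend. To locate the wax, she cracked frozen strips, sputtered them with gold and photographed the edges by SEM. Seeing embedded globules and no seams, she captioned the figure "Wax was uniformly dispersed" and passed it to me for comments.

The caption goes beyond the images. Fracture relief can reveal globules while concealing wax-rich layers at both faces. She should recast with Sudan III in the wax and examine cross-sections by differential interference contrast at about 200×, beside an unwaxed control. She should also image both surfaces by SEM, since even the underside can collect wax. Dyed bands would make this a partly stratified film, although layering is not inevitable. For now, her caption should read: "Globules were visible and no layers were resolved, but either surface may be enriched in wax."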